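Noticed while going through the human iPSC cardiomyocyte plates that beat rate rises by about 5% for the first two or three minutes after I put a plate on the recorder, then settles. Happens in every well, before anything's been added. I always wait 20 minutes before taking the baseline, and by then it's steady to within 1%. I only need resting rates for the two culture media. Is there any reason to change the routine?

No, your routine is fine. A small, brief rise in every well is most likely the cells responding to being moved, with the slight temperature and CO2 shifts that involves. It's over long before you record, and a baseline steady to within 1% is plenty for comparing resting rates.

Just keep the comparison even between the two media:

- Use the same 20 minute wait and the same recording length for every plate.
- Record at the same interval after feeding, since fresh medium can shift the rate for hours.
- Put both media on each plate where you can, with similar shares of edge wells.

There's no need to investigate the transient or correct for it, and the baselines you've already collected are good to use.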